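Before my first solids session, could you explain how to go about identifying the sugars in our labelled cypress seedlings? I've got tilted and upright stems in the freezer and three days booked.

I'd identify most of the sugars with a CP refocused INADEQUATE on each stem type, which lets you follow each ring one bond at a time. Expect cellulose, galactoglucomannan and arabinoglucuronoxylan in both, plus galactan in the compression wood under the tilted stems.

1. Remove the bark and pith, and cut out the darker underside of the tilted stems, keeping the upper side (opposite wood) as a third sample. Slice finely, keep it wet, and pack about 30 to 50 mg into a sealed 3.2 mm rotor. Weigh it before and after running to catch drying.
2. Spend the first morning setting up with your trainer. Reference to adamantane (38.48 ppm for the higher-shift peak), and start with 12 to 14 kHz spinning, 1 ms contact, a 2 s recycle delay and 70 to 80 kHz decoupling, within probe limits.
3. Record CP for rigid material, then direct excitation with 2 s and 30 s delays for mobile material and approximate totals.
4. Give the two INADEQUATEs about 18 hours each, and all three samples an identical six-hour, 30 ms CP-PDSD (proton-driven spin diffusion) to link carbons within a residue. Use any remaining time for a direct INADEQUATE of the tilted wood if its 2 s spectrum shows sharp sugar peaks.

In the INADEQUATE, bonded carbons share a row at the sum of their shifts. Start at C1, go across to C2, then move vertically to the row pairing C2 with C3, and continue. These approximate shifts will get you started:

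1. Cellulose has C1 at 105 ppm and C4 at 89 or 84.
2. Mannan has C1 at 101 to 102 and C4 at 80.
3. Xylan bound to cellulose has C4 at 82 and C5 at 64.
4. Galactan has C1 at 105 and C4 at 78.5, or 69.5 in terminal residues.
5. Arabinose has C1 at 108 to 110.

Compression wood galactan can be too stiff and disordered to resolve by INADEQUATE, though cypress may differ. If yours is broad, take PDSD slices at its two C4 shifts and subtract the galactan-poor opposite wood slices, with the spectra scaled at 89 ppm, to reveal its other carbons.

Trust an assignment once you have three or more connected carbons, since several polymers share 105 ppm. Save some tissue for monosaccharide analysis, because 2D intensities aren't quantitative, and for solution HSQC if minor sugars remain ambiguous.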